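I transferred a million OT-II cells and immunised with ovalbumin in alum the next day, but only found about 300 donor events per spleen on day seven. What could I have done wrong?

First check whether that means 300 cells per spleen or 300 in the fraction you acquired. If you ran a million of 100 million splenocytes, you have about 30,000 donor cells, which is modest but workable. Only around 10% of transferred cells engraft, and OT-II numbers are often falling by day seven.

If the total really is low, poor transfer is likeliest. Count live CD4+ Va2+ Vb5+ cells for the dose, since a million splenocytes contains far fewer OT-II cells, and note any injection that meets resistance.

Next comes weak priming. Mix 50 to 100 µg ovalbumin with alum for 30 minutes and resuspend before each intraperitoneal dose. After subcutaneous immunisation, look in the draining nodes.

Rejection also fits this timing. Male cells are rejected by females, so match sex and background. Finally, check your congenic staining on donor cells and make sure the scatter gate includes blasts.

If you stained CD44, mostly low donor cells suggest failed priming, whereas high ones suggest poor take, contraction or rejection. Next time, transfer CellTrace Violet-labelled cells, include unimmunised recipients, and harvest on days four and seven, acquiring two to three million events with counting beads. Few cells in every group means poor transfer, undivided cells mean poor priming, and disappearance even from unimmunised mice suggests rejection. If priming remains weak, add about 10 µg LPS.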